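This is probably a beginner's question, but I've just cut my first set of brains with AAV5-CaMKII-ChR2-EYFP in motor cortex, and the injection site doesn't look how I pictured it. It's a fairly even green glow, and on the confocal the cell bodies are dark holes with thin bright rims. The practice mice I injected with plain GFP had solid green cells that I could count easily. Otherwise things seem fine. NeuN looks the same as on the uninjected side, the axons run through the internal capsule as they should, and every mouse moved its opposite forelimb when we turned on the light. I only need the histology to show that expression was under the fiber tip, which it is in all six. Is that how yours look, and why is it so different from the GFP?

Yes, that is how ChR2-EYFP normally looks, and nothing you describe suggests a problem.

The difference comes from where the protein sits. Plain GFP is soluble, so it fills the cytoplasm and nucleus and gives you solid cells. Here the EYFP is fused to a membrane channel, so an optical section through a cell body shows a bright rim around a dark center. Most of a neuron's membrane is in its dendrites and axon, and those overlapping processes blend into the even glow. With normal NeuN, the expected projections and a forelimb response in every mouse, you have good evidence of healthy tissue and functional expression.

For the histology, take a low magnification image of each brain at the deepest point of the fiber track. A 4× or 10× objective with EYFP and DAPI is plenty. Mark all six tips on the matching atlas sections, outline the spread of expression, and show one representative image with a scale bar. Set the exposure so that the injection core isn't saturated, since overexposure exaggerates the spread, and take a separate, longer exposure if you want to show the axons.

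You don't need cell counts for this. If a later experiment calls for them, choose a construct with a separate soluble or nuclear fluorophore, such as a P2A version.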